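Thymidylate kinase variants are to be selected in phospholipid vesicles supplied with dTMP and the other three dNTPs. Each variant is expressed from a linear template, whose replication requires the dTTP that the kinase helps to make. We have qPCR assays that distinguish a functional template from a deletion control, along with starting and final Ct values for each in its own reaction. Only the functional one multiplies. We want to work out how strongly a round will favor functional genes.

Measure the deletion control beside producer vesicles, starting with a membrane containing 30 mol% cholesterol. The reason follows from how the Ct values arise.

A qPCR reaches threshold when N × E^Ct reaches a fixed amount, where N is the input copy number and E is the multiplication per cycle. A template's amplification during incubation is therefore A = E^(Ct_start − Ct_end). A round changes the functional-to-deleted ratio by S = A_functional/A_deleted.

Now suppose that thymidine nucleotides limit copying. A producer makes p new copies per template from its own supply, while product escaping into the shared solution supports b copies in any vesicle. In this simple picture, S = (1 + p + b)/(1 + b). When the deletion control is alone, b is zero however leaky the membrane is. Separate reactions therefore overstate selection whenever product travels. Neither single-template loading nor the product's charge guarantees that b is zero in a mixture. Cholesterol should reduce b by packing the bilayer more tightly.

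This leads to the following procedure.

1. Prepare DOPC, DOPE, DOPG, cardiolipin and cholesterol at 35, 25.2, 8.4, 1.4 and 30 mol%, plus a sterol-free reference at 50, 36, 12 and 2 mol%.
2. Load each template into its own batch, so shared occupancy cannot mimic b.
3. Finish all thawing, then incubate replicates of each batch alone and blended 1:1, with DNase in the outer solution.
4. Calculate A and S. The deletion's excess amplification in the blend estimates b.
5. Keep the membrane with the greatest S and adequate functional DNA recovery. If b stays large, consider diluting or trapping escaped product and measure again.
6. Check S with premixed templates, lowering their concentration if it declines. Then plan on roughly S^n enrichment over n rounds.

The 30% figure rests on a single, different kinase, and leakage is an inference, so your measured S should govern the choice.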